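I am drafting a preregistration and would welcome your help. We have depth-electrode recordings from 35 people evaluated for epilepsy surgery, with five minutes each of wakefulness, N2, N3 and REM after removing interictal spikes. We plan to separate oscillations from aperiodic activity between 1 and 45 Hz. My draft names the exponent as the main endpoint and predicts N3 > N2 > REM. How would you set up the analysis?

Register knee frequency as your main endpoint, and predict similar exponents in the three sleep stages. Obtain both by fitting log10 P = b − log10(k + f^χ), where the knee lies at k^(1/χ).

Your drafted order belongs to broadband straight-line fits. In N3 the spectrum turns downward earlier, so more of the band is falling and a line tilts further. Once the turn is modeled, χ hardly separates N2, N3 and REM, though it is higher in wakefulness. Borrowing the REM-steepest order from 30–45 Hz slopes would fail too.

Predict the highest knee in wakefulness and a much lower one in N3 than in N2 or REM. Base power on those N3 contrasts, allowing conservatively for patient-level variation, and leave REM versus N2 exploratory.

Use 15-second Welch windows and allow up to eight peaks, 1–12 Hz wide. Fit each stage with k free and with k at zero, compare the fits by BIC, and flag knees beyond your frequency range. Report both exponents. Because support for a level χ is still preliminary, register an equivalence margin and test against it.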